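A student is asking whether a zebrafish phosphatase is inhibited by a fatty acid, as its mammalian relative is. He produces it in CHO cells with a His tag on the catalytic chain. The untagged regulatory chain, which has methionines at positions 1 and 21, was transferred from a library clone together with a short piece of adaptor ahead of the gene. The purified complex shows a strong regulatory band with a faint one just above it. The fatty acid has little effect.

**1. Does this show that the fish enzyme lacks regulation?**

No. The adaptor may favor initiation at methionine 21, deleting 20 × 0.11 = 2.2 kDa. Purification through the catalytic chain recovers any regulator that assembles, so the strong band could be a shortened, unresponsive form and the faint band the intact one.

**2. What should he build?**

He should remove the adaptor by amplifying with a primer carrying just a clamp, cloning site, Kozak element and the gene's beginning. He should add no N-terminal tag and retain the second residue, since changing it can itself impair regulation. He also needs a deliberate deletion starting at position 21. Both require sequencing from the promoter through the downstream junction.

**3. What would make a negative result believable?**

On a gel resolving 1–2 kDa, the rebuilt regulator should form a single band above the deletion. He can then compare specific activities and fatty acid titrations for both complexes and the catalytic chain alone. If all three behave alike, he should verify the terminus by mass spectrometry first. Gel mobility only suggests truncation, and many adaptors do no harm.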